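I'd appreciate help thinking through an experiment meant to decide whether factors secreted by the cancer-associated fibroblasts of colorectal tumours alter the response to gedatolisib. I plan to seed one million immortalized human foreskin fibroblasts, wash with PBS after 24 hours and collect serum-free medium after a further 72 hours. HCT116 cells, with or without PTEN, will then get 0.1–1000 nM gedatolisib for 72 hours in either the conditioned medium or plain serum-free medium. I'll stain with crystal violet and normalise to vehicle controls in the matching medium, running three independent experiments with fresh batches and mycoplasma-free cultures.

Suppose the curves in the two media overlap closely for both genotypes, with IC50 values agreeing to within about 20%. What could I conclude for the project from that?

You could conclude that medium conditioned by these foreskin fibroblasts has little effect on gedatolisib sensitivity in HCT116 cells, with or without PTEN, under your conditions. You could not conclude the same for colorectal cancer-associated fibroblasts (CAFs), so the project's question would remain open.

Immortalized foreskin fibroblasts come from normal skin and have never been exposed to a tumour. CAFs are shaped by their tissue of origin and by signals such as TGF-β and IL-1, and can secrete quite different amounts of HGF, IL-6 and other factors that might sustain growth during PI3K/mTOR inhibition. Your medium may simply lack the relevant factors at effective concentrations. Matched vehicle controls and three fresh batches make the negative result credible, but all the batches share that limitation.

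I would run the same assay with medium from early-passage colorectal CAFs, ideally from at least three patients, alongside matched normal colon fibroblasts at equal cell numbers. Overlapping curves with those media would be meaningful evidence against a substantial effect of CAF-secreted factors in this model.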